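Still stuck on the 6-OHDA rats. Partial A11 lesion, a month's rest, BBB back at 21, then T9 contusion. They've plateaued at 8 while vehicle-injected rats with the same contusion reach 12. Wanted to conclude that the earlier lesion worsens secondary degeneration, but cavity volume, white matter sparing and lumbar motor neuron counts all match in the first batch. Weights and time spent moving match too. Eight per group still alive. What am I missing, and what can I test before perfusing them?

My bet is that their stepping circuits survive but lack dopamine drive. A11 supplies most spinal dopamine, and normal BBB and activity can hide a loss that matters after contusion. Your histology so far doesn't support worse degeneration.

With protocol approval, run a blinded saline crossover in both groups using the D1/D5 agonist SKF-81297, which bypasses dopamine release. Pilot around 1 mg/kg intraperitoneally, since that's a mouse dose. Film BBB before and 15 minutes after dosing, allowing three days' washout. Transient improvement only in lesioned rats, without increased activity, supports weak drive but doesn't prove dopamine deficiency. Failure doesn't exclude it, so try L-DOPA (12 to 25 mg/kg intraperitoneally, with benserazide at 12 to 15 mg/kg, filming at 30 to 60 minutes) or apomorphine, the latter ideally intrathecally to localise the effect.

Noradrenergic damage is the runner-up, especially if you omitted desipramine. Stain existing lumbar sections for TH, DBH and serotonin, count A11 neurons, check the nigra, and reserve fresh lumbar cord for HPLC. Count axons and neurons near the epicentre too, since matching areas can hide differences.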